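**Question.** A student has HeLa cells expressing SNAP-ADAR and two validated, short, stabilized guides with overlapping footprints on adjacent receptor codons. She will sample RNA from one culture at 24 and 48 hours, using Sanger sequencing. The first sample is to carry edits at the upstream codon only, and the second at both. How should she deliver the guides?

**Model answer.** Two agents need the same site, which often prompts people to separate them in time. That can be wasted effort when each acts, departs and leaves its change behind. SNAP-ADAR guides probably behave this way, so overlap alone is no reason to stagger them, and one mix is normally the starting point.

That shortcut, however, requires that both edits be wanted from the outset. Here the downstream codon must still be unedited at 24 hours. The guides may well share their target without trouble, but a mixture would spoil the first sample whether they competed or not.

She should therefore stagger them. She transfects the upstream guide at time zero, samples at 24 hours, then transfects the downstream guide at its validated dose and samples again at 48 hours.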